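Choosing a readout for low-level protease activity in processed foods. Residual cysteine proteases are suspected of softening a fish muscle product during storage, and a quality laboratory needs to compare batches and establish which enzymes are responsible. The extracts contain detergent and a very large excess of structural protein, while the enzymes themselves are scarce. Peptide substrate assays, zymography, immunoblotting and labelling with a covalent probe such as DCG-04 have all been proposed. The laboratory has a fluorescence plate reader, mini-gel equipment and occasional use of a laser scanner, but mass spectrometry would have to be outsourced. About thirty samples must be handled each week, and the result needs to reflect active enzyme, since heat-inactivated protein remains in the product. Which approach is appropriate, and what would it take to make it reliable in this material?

Use a fluorogenic peptide assay for the weekly comparisons, since it is sensitive, measures activity and suits thirty samples. Reserve probe labelling for identifying the enzymes in selected batches.

Start with 20 µM Z-Phe-Arg-AMC in 100 mM acetate at pH 5.5, with 1 mM EDTA and 2 mM fresh DTT. Read initial rates in triplicate at 25 °C, using about 360 nm excitation and 460 nm emission. Report the activity blocked by 10 µM E-64 per gram of product. This mainly measures cathepsins B and L, and 1 µM CA-074 estimates the B contribution. Calpains need a separate neutral assay with calcium.

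Reliability depends on controlling the matrix. Keep detergent constant, avoid SDS, prepare AMC standards in extract and check recovery of spiked enzyme. Test two dilutions, because endogenous inhibitors can mask activity, and include a frozen reference extract on every plate. Acidifying and centrifuging removes much of the myofibrillar protein, but check the pellet for lost activity.

For identification, label concentrated extract with DCG-04, with and without E-64, enrich on streptavidin and outsource the mass spectrometry. Standard DCG-04 is an ethyl ester, whose nonspecific labelling can hide scarce proteases in detergent extracts. Hydrolyse it to the free acid just before use (100 µM probe, 10 mM NaOH, 10% DMSO, one hour), then dilute to 1 µM in buffered extract. The benefit in fish is uncertain, so first compare both forms for bands that E-64 removes. Immunoblots also detect inactive enzyme, while zymography can release inhibited enzyme and is only semiquantitative.

Finally, confirm that activity tracks texture loss and that E-64 slows softening in a test mince at storage temperature. If it does not, investigate other protease classes.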